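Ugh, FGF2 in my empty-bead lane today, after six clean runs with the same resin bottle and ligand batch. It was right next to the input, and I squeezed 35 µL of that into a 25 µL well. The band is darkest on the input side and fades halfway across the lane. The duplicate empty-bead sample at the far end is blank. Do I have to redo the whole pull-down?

No, that's almost certainly spillover from the input well. You overfilled it by 10 µL, the band fades with distance from it, and the duplicate is blank. FGF2 that had really stuck to the beads would run evenly across the lane and should show up in both controls.

You can use the far duplicate as your negative control and note the overflow in your records. Do check the lane on the other side of the input, if there is one, because it may have caught some too and shouldn't be quantified. The input itself has lost an unknown amount, so don't calculate percent recovery from it.

If you need those numbers or a clean figure, just rerun the leftover samples on a fresh gel. Keep to about 20 µL per well, load the input last, and leave a lane of 1x sample buffer between it and the pull-downs. If 35 µL was what it took to get enough input signal, make that sample up with a more concentrated loading buffer or use a comb with larger wells. With no leftovers, today's result still stands qualitatively, and the tidy blot can come from your next replicate.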